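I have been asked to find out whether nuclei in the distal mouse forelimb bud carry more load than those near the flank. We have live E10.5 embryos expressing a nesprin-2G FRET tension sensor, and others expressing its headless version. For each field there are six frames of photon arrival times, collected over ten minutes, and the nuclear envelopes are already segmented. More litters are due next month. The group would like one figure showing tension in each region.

My first thought is to subtract headless from sensor. Tension lowers FRET, so truncated controls usually have shorter donor lifetimes, even in embryos. But nesprin-2G and NEMP1 controls can read longer than their sensors in mouse embryos, and subtraction would then suggest negative tension. That evidence comes from one laboratory and the cause is unproven, so I need to test our own baseline.

First I need lifetimes I can trust, and single nuclei rarely supply enough photons for two free lifetimes.

1. I'll fit each whole field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response, by Poisson maximum likelihood. If a second component is unsupported, I'll use one.
2. I'll pool each envelope's six frames, giving up faster dynamics.
3. With τauto and the response fixed at the field's values, I'll fit A, B and τsignal per nucleus. I'll report only τsignal, because the fast component is probably autofluorescence and would drag an average down.
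4. I'll scan the window's end point and trim the tail by one automatic goodness-of-fit rule, since late background inflates lifetimes.

Then come the checks that decide what those lifetimes mean.

1. I need donor-only embryos, which should read longest. They give E = 1 − τ(sensor)/τ(donor-only), defining zero FRET but leaving zero force unknown.
2. I'll confirm that headless localises like the sensor, then compare means. Equal spreads are acceptable.
3. Headless should read alike distally and proximally. A shift shared with the sensor suggests an artefact.
4. Rho-kinase inhibition should shorten the sensor's lifetime relative to vehicle. I'll also stretch the tissue by micro-aspiration and test both mean and variance, since the distribution may only broaden.

Headless qualifies as a baseline if it is properly localised, stable and shorter, and relaxation moves the sensor at least partway towards it. A reversed order would prove neither compression nor failure. Either way, my figure will compare the full-length sensor between regions, as relative tension, with embryos as replicates.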